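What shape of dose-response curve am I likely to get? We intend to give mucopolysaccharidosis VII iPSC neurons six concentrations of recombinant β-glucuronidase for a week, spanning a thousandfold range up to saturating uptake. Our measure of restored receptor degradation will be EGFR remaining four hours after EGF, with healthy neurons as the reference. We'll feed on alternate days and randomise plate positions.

Best answer: Missing the active dose range is the familiar hazard, but a thousandfold series reaching saturation makes that unlikely.

Ask first why this particular endpoint should speak for all the others. Recovery can be measured only in something that was impaired. When a process handles many kinds of cargo through partly separate machinery, disease may spare some, and a spared one stays at its normal value however much treatment you add.

Your entire curve depends on EGFR being among the casualties, and the little that is known says it isn't. So I would expect a flat line at about the healthy level, even at zero dose. It would be easy to read that as an enzyme with no effect on receptor degradation. However, these neurons can fail to degrade the coxsackievirus and adenovirus receptor (CAR) while handling EGFR properly, and β-glucuronidase corrects the failure. CAR is internalised through lipid rafts, which might account for the difference.

Before running six doses, compare both receptors in healthy, untreated and top-dose neurons. Don't economise by piloting in progenitors, which degrade both normally. For CAR, bind recombinant canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C, then chase without ligand at 37°C. Try harvests at 0, 0.5 and 2 hours, changing them if healthy neurons show little loss. If your untreated line retains CAR, build the dose series on CAR over actin as a percentage of baseline, and keep EGFR alongside to show the selectivity.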